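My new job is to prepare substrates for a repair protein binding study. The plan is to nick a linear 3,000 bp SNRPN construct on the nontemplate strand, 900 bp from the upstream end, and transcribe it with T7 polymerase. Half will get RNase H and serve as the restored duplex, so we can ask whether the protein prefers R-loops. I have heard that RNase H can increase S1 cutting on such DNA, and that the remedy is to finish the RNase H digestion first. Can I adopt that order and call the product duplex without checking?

No, I can't. The effect itself is real. On this substrate, RNase H uncovers the template strand, and S1 in the same tube breaks it. Digesting in sequence is only a sensible first attempt at avoiding that. Forks and blobs outlast RNase H alone, most likely because the displaced strand pairs with itself, and my protein might bind them.

I need nicked and unnicked DNA, transcribed and untranscribed, each given no enzyme, RNase H, S1 or both. I'll use an S1 dose that barely touches the nicked, untranscribed sample. Joint digestion of nicked, transcribed DNA should give a sharp 900 bp band and a smear around 1,900–2,000 bp, guessing at a hybrid of 100–200 nucleotides.

Beside that lane I'll add S1 at several delays after RNase H. If cutting persists, the template is still exposed. If it fades, I can use sequential digestion as my nuclease control. Loss of the S9.6 supershift will tell me that the hybrid has gone.

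I won't label the binding substrate duplex unless it resists S1 and atomic force microscopy shows that its structures have disappeared.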